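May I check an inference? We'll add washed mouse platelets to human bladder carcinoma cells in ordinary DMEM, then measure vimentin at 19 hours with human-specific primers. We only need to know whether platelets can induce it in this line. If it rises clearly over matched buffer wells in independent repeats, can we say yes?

Carried-over platelet RNA won't explain the rise, because your primers read only human transcripts.

Your stimulus does cross a medium that might trigger it ahead of time, which would shrink the response. DMEM's calcium can blunt platelet-induced EMT expression, probably in that way. Before calling a line weak, one would titrate EGTA just before platelets, around 2 mM, remembering that over 3 mM can almost abolish induction.

But that error misleads only when you interpret a missing response or its size. You are supposing a clear rise and asking whether induction occurs. Any blunting would mean that it occurred despite a handicap. Run it in ordinary DMEM as planned and, given that result, report that platelets induce vimentin in this line.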